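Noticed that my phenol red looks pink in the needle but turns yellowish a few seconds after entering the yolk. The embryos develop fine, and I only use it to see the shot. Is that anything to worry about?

No, that's normal. Phenol red is a pH indicator, pink in alkaline solution, red to orange around neutral, and yellow below about pH 6.8. Yolk is mildly acidic, so the dye turns yellow as your tiny shot mixes with it, and dilution makes it paler still. Since the embryos develop well, carry on as you are.

Just judge each shot as it goes in, before the colour fades. If it's hard to see, you can use up to about 0.1% dye in the mix.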